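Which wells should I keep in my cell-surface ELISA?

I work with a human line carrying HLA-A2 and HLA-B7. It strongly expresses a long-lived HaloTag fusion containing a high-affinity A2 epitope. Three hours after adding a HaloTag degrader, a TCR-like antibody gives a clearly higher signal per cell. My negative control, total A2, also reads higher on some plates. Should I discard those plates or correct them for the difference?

First, measure total A2 and total B7 with allotype-specific antibodies in both your line and its antigen-free parent, with and without degrader. Check that B7 does not bind your epitope. This comparison tests specificity, whereas demanding flat A2 could eliminate your best plates.

Surface class I can be limited by the peptides available to stabilize it. When an abundant protein is suddenly degraded, its strong epitope may bring extra A2 to the surface. An increase restricted to A2 in the fusion line fits that explanation. An increase in the parent means the drug acts independently of antigen. Increases in both allotypes, confined to the fusion line, suggest further epitopes or effects of losing the protein.

Keep the plates, and do not divide by A2, since that would cancel part of the response. Subtract stained parental wells from the TCR-like signal and report 100 × (1 − untreated/treated), with totals alongside. Confirm antigen loss, include an untagged version, and sample between half an hour and a day.

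Support for this effect comes from limited mouse work, so its size in your cells needs measuring.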